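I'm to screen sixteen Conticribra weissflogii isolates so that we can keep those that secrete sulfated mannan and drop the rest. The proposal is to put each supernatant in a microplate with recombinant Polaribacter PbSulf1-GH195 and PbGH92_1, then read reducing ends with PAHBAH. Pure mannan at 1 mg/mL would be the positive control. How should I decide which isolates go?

I could throw out a good producer this way. These enzymes can digest pure mannan yet do nothing in unpurified medium from this species, though the evidence is only anecdotal. My positive control wouldn't warn me. Perhaps other sulfated glycans inhibit the enzymes, or perhaps the mannan is just too dilute, since cultures can hold about a thousandfold less than that control.

Anion exchange with a narrow window addresses both possibilities. For each isolate, I'll wash off the glycans eluting at 0.5–1.2 M NaCl, collect 1.35–2.5 M, and desalt into a small volume, expecting to lose about a fifth of the mannan.

I'll then spike each preparation and plain buffer with pure mannan near our screening cutoff, and digest them beside unspiked and heat-inactivated controls. A smaller gain in the preparation means interference. A dilution series will show whether I can see the cutoff after enrichment and losses.

I'll drop a blank isolate only when both checks pass, recording "not detected" with the limit. Other blanks stay in the collection for another enrichment and spiked digest.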